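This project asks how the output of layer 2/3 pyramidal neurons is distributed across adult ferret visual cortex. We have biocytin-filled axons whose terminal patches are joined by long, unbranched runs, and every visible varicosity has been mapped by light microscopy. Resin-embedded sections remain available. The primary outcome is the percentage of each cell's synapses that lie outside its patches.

Equating varicosities with synapses could inflate that percentage substantially. In comparable cat axons, almost all patch varicosities are synaptic, whereas roughly half of those on connecting runs contain mitochondria but no vesicles. The cat values have limited support and may not transfer to ferret or biocytin, so we will calibrate our own.

We will count patches and runs separately under a recorded size threshold. From both compartments in several cells, we will select varicosities by light microscopy across all counted sizes, then follow each completely through serial electron micrographs. The synaptic fraction, p, will be the number with vesicles and a postsynaptic density divided by all those examined, including nonsynaptic ones. We will compare cells before pooling and check for boutons making several synapses.

Each compartment's estimate will be its count multiplied by its p. The outcome will be 100 × run synapses / (run synapses + patch synapses). Pending calibration, figures will be marked provisional and will use 1 for patches and 0.55 for runs, with the latter varied from 0.4 to 0.7.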